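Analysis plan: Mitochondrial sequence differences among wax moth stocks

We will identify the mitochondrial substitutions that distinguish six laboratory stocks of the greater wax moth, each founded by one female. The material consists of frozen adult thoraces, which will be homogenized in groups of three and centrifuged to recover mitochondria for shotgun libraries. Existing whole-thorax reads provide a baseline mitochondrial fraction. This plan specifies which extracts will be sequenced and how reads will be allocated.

Because the tissue is moth thorax, substantial nuclear DNA is expected to remain after clearing at 1,000 × g. The next pellet, conventionally labeled mitochondrial, is unlikely to improve on whole tissue when collected at 6,000 × g. We will use it only as a control and sequence the 13,000 × g pellet from its supernatant.

Evidence across species is lacking, so we will first test intermediate forces of 2,000, 4,000, 6,000 and 8,000 × g on aliquots of cleared homogenate. All spins will last 10 minutes at 4 °C.

Both pellets and their parent homogenate will undergo qPCR, with ΔCt defined as single-copy nuclear Ct minus mitochondrial Ct. The selected force will maximize E = 2^(ΔCt of final pellet − ΔCt of homogenate), subject to sufficient library yield. The matched homogenate will also show whether the intermediate pellet is actually depleted, which remains uncertain.

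From baseline fraction p, we will project the mitochondrial read share as Ep/(1 − p + Ep). Pilot sequencing will determine the final allocation, since this projection may run high.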